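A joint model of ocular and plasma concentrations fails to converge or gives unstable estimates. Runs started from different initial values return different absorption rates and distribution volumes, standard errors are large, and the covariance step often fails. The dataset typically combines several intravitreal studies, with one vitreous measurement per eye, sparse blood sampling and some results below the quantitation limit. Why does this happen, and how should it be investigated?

Most likely, the model has more parameters than the data can identify. Ocular release usually limits the plasma decline, so sparse plasma samples say little about systemic volume, and absorption and elimination rates can trade places. Without intravenous data, bioavailability is confounded with clearance and volume. One measurement per eye also makes between-animal variability hard to separate from residual error. The next suspects are differences between studies, mishandled results below the quantitation limit and an unmodelled delay between vitreous and blood, which can distort absorption rate and volume.

Check the data first, because that is quickest. Plot both matrices by study and dose on a log scale, and verify units, dose per eye, bilateral dosing, animal identifiers and whether assays measure free or total drug. Parallel terminal slopes support flip-flop kinetics, while an offset in one study suggests a coding, assay or formulation difference.

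Next, compare objective function values from 20 or so dispersed starts. Similar values with different parameters indicate poor identifiability, whereas clearly different values suggest local minima or numerical trouble. Parameter correlations above about 0.95 point to the culprits, and a flat likelihood profile confirms them.

Rebuild in stages. Fit pooled vitreous data with one compartment, fixing volume near its physiological value if necessary, roughly 1.5 mL in rabbits or 2 mL in cynomolgus monkeys. Hold the ocular rate fixed while adding one plasma compartment, using intravenous estimates or priors where available. Otherwise, estimate apparent clearance and fix volume if early samples are lacking. Log-transform parameters, use only one or two random effects and separate residual errors by matrix, then try joint estimation.

If plasma peaks later than predicted, try one transit compartment between vitreous and plasma. Estimate its rate with the independently measured vitreal and systemic rates fixed, starting near the vitreal rate. Not every drug shows this delay, so compare the rise, peak and tail under both models. Keep direct transfer if transit is much faster than vitreal loss or cannot be estimated.

Include results below the limit by censored likelihood (M3), using each study's own limit, since dropping them flattens the tail. M3 can itself destabilise Laplace estimation, so try SAEM or importance sampling.

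Finally, simulate and refit your actual design. If known parameters cannot be recovered, report the sequential model with sensitivity analyses and predictive checks by study. A small intravenous arm is usually the most useful additional experiment.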